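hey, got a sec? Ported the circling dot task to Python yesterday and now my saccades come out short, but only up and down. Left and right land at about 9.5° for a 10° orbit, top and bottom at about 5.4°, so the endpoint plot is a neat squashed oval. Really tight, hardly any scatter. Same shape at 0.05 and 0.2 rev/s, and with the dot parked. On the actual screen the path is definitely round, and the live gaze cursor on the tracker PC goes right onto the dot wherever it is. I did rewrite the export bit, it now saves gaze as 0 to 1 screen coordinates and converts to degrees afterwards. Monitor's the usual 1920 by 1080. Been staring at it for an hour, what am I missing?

It's almost certainly the aspect ratio in your new export or degree conversion. Your vertical to horizontal ratio is 5.4/9.5 = 0.57, and 1080/1920 is 0.5625. Undo that and the vertical saccades come out at 9.6°, matching the horizontal ones with a perfectly normal slight undershoot. The live cursor lands on the dot, so your eyes and calibration are fine.

I'd look for these, in order:

1. You divide both coordinates by 1920 on export, then convert y back using the screen height. Divide x by 1920 and y by 1080 instead.
2. The export is right, but the conversion applies the aspect ratio twice, for example by multiplying y by the screen height and then by height/width. Remove the extra factor. If you use PsychoPy's unit helpers, check what they expect, since neither "norm" nor "height" units run from 0 to 1.

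To tell them apart, push a fake gaze sample at pixel (960, 1080) through the export. It should save as (0.5, 1.0). If y comes out as 0.5625, it's the export, and if it's 1.0, it's the conversion.

The safest route is to go back to centred pixels, with x_px = (x - 0.5) * 1920 and y_px = (0.5 - y) * 1080, assuming a top-left origin. Then use the same centimetres per pixel for both axes, with degrees = np.degrees(np.arctan2(px * cm_per_px, distance_cm)). Points 400 pixels right of centre and 400 above should give identical eccentricities. Check the sign while you're there, as a flipped y is invisible on a ring but reverses the rotation direction.

You shouldn't need to recollect anything. Re-export from the tracker's raw files, or undo the wrong scaling in the saved coordinates before converting to degrees. Then rerun saccade detection, because vertical velocities were shrunk too, which will have shifted onsets and may have hidden small saccades. Keep saving raw pixels alongside the converted values, so any future slip is easy to undo.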